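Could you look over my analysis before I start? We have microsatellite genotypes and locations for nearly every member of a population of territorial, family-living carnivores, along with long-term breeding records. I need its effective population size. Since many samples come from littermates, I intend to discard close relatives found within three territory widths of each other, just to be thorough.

Your estimate could come out far too low. Although removing kin should theoretically raise sibship-based effective size (Ne), thinning a near-census beyond territory scale can cut it by over a third.

Thin first-degree pairs within one home range, run COLONY, then try distances on either side. Support comes only from limited wolf data, so choose the distance that follows your demographic Ne = (kN − 1)/(k − 1 + V/k). N counts territorial adults, and k and V are the mean and variance of offspring gaining territories per completed life. In European wolves, this roughly equals pack number.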